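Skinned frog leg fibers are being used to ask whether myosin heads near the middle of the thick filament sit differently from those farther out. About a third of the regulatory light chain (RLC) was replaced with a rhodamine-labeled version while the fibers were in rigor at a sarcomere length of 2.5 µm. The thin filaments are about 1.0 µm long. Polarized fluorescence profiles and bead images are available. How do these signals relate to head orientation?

Overlap starts 2.5/2 − 1.0 = 0.25 µm from the M-line. Incoming RLC probably reaches the uncrowded central heads more easily, outweighing any loosening by cross-bridge strain, so label density ρ should be highest there.

Each probe contributes light, and the point spread function (PSF) blurs it by convolution, giving total intensity I = PSF ⊗ ρ. Each also contributes its orientational order, P2, so:

observed P2 = [PSF ⊗ (ρ·P2)] / I.

Therefore, fit zonal ρ from intensity, then zonal P2 from polarization, and interpret only P2 as structure. Laboratories disagree about this bias, so check whether constant ρ fits equally well.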